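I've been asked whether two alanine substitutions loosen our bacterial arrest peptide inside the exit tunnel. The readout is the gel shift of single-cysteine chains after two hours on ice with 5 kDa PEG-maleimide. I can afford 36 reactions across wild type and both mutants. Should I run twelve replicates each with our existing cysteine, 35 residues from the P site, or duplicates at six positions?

The first design gives one raw signal per construct and assumes that all three have the same capacity to give signal. Where capacity varies, it gets mistaken for the property under test, however many replicates there are. I remember this from tumour spheroids: total LysoTracker Deep Red fluorescence looks like a stress readout, yet drug-treated spheroids give less because they contain less living tissue.

My hidden capacity is how well a cysteine labels once outside the tunnel, as 35 already is. Compact wild type reaches 40–50%, extended variants only about 25%, for reasons not established. A loosened mutant could therefore look tighter. Nor can I just invert the reading, since compact variants can also label poorly.

So I'll take the six positions: 20, 25, 30, 35, 40 and 45. For each construct I'll divide the shifted fractions by its own outer plateau and report the interval where they pass one half, extending the scan if either end hasn't flattened. Protection of about 31–35 residues will mean compact, and 21–25 extended.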